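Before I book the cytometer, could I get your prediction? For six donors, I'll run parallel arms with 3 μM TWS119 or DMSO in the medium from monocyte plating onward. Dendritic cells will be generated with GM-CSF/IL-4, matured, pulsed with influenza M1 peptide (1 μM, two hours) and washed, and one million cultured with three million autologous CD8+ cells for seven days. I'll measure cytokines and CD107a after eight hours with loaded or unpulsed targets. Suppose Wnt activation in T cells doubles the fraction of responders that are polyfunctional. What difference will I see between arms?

What catches my attention is that the drug is present from monocyte plating, so it acts on the future presenting cells for days before it meets a T cell. TWS119 inhibits GSK-3, whose activity supports monocyte differentiation into dendritic cells and their later inflammatory output. Inhibiting it and stabilizing β-catenin favors poorly differentiated or tolerogenic cells, typically with more IL-10 and less IL-12. A concentration that activates the pathway in T cells should do so in monocytes too, and here the exposure spans their whole differentiation. Washing after the peptide pulse won't undo that.

Could the response be robust enough not to care? M1-specific cells are mostly memory cells with modest costimulation needs, and 1 μM peptide bypasses antigen processing, so I doubt it will disappear. But seven days of expansion and functional programming still depend on the number, quality and cytokines of the presenting cells. An effect on the order of twofold is quite plausible, and that is all it takes to cancel your benefit. TWS119 can also restrain T cell proliferation directly, further reducing responder numbers. Unpulsed targets correct for background activation but reveal neither effect.

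So I would not expect a clean doubling. My best prediction is fewer M1-specific responders in the TWS119 arm, with the gain in their polyfunctional fraction blunted, possibly to nothing or a reversal. The net size can't be predicted without testing, and even a twofold result could not be assigned to Wnt activation in T cells.

Before booking, I would generate, mature and pulse one drug-free batch of dendritic cells per donor, split it, and add TWS119 or DMSO only at coculture. Because the dendritic cells still meet the drug then, I would confirm with peptide–HLA/anti-CD28 beads, and report absolute responder numbers alongside the polyfunctional fraction.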